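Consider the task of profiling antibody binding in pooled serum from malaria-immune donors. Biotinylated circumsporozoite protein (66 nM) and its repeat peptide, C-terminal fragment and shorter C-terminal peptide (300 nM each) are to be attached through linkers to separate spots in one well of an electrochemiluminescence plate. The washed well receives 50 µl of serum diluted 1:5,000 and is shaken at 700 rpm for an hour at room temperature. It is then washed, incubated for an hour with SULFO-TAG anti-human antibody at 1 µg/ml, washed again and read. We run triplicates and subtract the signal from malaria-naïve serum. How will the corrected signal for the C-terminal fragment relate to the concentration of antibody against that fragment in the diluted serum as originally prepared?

The corrected signal should be approximately proportional to the original concentration of antibody against the fragment. However, the full-length protein and shorter peptide share epitopes with it, so their spots could remove antibodies that it would otherwise capture.

For that to matter, they would have to drain much of the well within an hour. Capture is limited by transport to each tiny spot, even with shaking. Taking a rough area of 0.5–1 mm² and an IgG transport rate of 1–2 µm per second, each spot could clear about 2–7 µl of the 50 µl. Because depletion builds gradually, two competitors would lower the fragment's signal by roughly 5–15%, and by less if binding is slow. At 1:5,000, the spots should also be far from saturation, so this fraction would change little with antibody concentration.

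The straightforward reading holds. Within the assay's linear range, the corrected signal is a proportional, relative measure of the antibody originally present, close to what the fragment would give alone.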